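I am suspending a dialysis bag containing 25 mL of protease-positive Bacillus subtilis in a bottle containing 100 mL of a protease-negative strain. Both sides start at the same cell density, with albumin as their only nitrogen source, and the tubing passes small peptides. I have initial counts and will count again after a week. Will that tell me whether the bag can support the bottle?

A quick negative would wrongly suggest that feeding cannot cross the tubing. Count cells as density times volume across both compartments: your non-producer share is 100/125, or 80%. That burden can halt measurable Bacillus growth on both sides, probably by depriving producers of peptides. Put producers in the bottle instead, lowering it to 20%.

This is not universal, since mixed populations elsewhere can catch up with or overtake pure producers. Test several ratios and albumin levels with placement unchanged, and replace your one-week endpoint with each culture's own plateau.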